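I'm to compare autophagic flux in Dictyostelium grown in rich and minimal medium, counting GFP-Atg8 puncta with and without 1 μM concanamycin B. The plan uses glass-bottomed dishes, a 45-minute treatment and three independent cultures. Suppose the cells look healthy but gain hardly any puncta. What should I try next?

Waiting longer is tempting, but I'd be crediting everything a blocker changes to one target. Given time, blockers can reach neighbouring processes that move the same readout. Prolonged methotrexate hides folate metabolism's contribution to NADPH recovery in stressed zebrafish beta cells, possibly by inhibiting a second enzyme.

My error would probably run the other way. GFP-Atg8 can label aggregates and other membranes, and any that the drug added would pass for flux.

So I'll extend the time course with an atg1 knockout alongside, carrying the same reporter but unable to make autophagosomes. Both strains get drug or vehicle for 30, 60, 90 and 120 minutes in each medium. Reproducible wild-type accumulation, with lysosomes impaired, sets my minimum. The onset of a knockout response sets my maximum, even if inhibition is still incomplete. If no time fits between them, I'll change the dose or inhibitor.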